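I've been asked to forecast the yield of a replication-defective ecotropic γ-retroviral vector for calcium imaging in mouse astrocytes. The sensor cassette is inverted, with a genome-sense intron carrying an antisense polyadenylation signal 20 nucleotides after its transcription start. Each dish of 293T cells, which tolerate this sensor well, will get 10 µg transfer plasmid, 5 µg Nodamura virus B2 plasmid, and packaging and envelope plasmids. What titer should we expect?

Anyone's first thought would be that a calcium-binding protein might sicken the producers, but these cells tolerate it.

Going down the ingredients, though, I find the same fault treated twice, once at its source and once downstream. A downstream treatment earns its reputation on the balance of what it saves and what it costs. Take away the fault, and only the cost remains, if there is one.

My fault is double-stranded RNA, formed when the cassette's transcript pairs with the genome. The polyadenylation signal ends that transcript almost at once, so B2, which damps the response to duplexes, has little to save. Does it cost anything? I couldn't deduce that, but the limited evidence for ecotropic vectors says it does, at just this plasmid ratio. Perhaps it binds structured parts of the genome and obstructs packaging. As written, then, the preparation should fall short, and we might blame the sensor.

I'll forecast roughly one to a few million transducing units per mL without B2, and less with it, by an amount we'd have to measure. I'll recommend dropping it. Anyone who wants it back should compare at least three paired preparations, with 5 µg empty plasmid in its place, titered below 20% positive cells. Should the B2-free yield also disappoint, I'll inspect the backbone for competing splice sites around the packaging signal.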